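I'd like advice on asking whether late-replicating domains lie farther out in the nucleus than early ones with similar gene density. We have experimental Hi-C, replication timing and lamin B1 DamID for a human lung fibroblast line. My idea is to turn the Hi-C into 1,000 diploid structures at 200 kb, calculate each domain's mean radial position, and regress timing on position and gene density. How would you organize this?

Most people would first discard contacts below roughly 1%, optimize until the remainder were satisfied, and go straight to the regression. That risks distorting your main predictor. In Hi-C-only reconstructions from idealized, simulated fibroblast data at your scale, scarce contacts between chromosomes are needed in aggregate to place loci correctly. A probability floor of 0.002 restores the reference radial positions, but 0.008 is already too high. Higher floors also weaken the separation of active from inactive chromatin, which bears directly on a question about replication timing.

I would organize the work as follows.

1. Put the DamID aside for now so that it can act as an independent judge. Leave replication timing out of model building and selection altogether.
2. Control the interchromosomal floor independently of the intrachromosomal one, aiming for about 0.002. Pairs expected in as few as two structures belong in this build.
3. Feed in contacts by descending probability, reaching convergence after every addition. Satisfied restraints and plausible distances along chromosomes do not demonstrate correct nuclear placement, so complete the schedule.
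4. Make a matching population that finishes at 0.008, changing nothing else. You need it because the superiority of 0.002 is not established for real libraries, whose weakest entries suffer most from random ligation and counting noise.
5. Compare each population's radial positions with DamID, where stronger lamina signal should accompany more peripheral positions. Adopt the floor that gives better agreement.
6. Build the final model with DamID included. In flat fibroblast nuclei, experimental Hi-C by itself predicts lamina contact relatively poorly, and adding DamID improves that greatly. Report the agreement from step 5 as your independent check, since DamID has now become an input.

Take the domain positions from that combined model and run your regression on them.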